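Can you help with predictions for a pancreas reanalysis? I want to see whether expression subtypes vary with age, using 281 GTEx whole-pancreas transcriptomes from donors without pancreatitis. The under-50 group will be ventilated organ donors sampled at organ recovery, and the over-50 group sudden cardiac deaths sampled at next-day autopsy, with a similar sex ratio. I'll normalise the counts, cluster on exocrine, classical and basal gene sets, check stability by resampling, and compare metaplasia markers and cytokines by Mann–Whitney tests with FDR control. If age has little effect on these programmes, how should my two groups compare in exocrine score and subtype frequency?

Expect the over-50 group to have lower exocrine scores and fewer exocrine-high samples, with more assigned to classical or basal-like clusters, even if age does nothing.

Your younger donors' pancreases stay perfused until recovery, whereas the older donors' spend many hours without circulation, cooling slowly. Pancreas digests itself quickly, and enzyme-rich acinar cells suffer most, so ductal and stromal transcripts gain share after normalisation. Stress and cytokine signals may also differ. Resampling and FDR control will preserve these systematic differences.

Because age and collection route coincide completely, adjustment cannot reliably separate them. Compare ages within ventilated donors instead, accounting for ischaemic time and RNA integrity.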